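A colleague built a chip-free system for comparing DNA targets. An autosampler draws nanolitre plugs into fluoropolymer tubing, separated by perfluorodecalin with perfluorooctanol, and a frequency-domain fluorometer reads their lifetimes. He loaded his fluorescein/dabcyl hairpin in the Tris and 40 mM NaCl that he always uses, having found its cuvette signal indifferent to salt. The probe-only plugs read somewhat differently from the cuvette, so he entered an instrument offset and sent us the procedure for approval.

The offset should come out, and the plugs should be rerun at 150 mM NaCl. Plugs in tubing are still water surrounded by this carrier, where low salt can change the hairpin's actual decay. His cuvette test could not exclude that, because it had no oil interface. Phase and modulation report the same decay that photon counting does, and one offset cannot be assumed to correct both free and bound probe.

He should prepare 1 µM hairpin in 25 mM Tris (pH 7.5) with 150 mM NaCl and 0.2 mM MgCl2, and dissolve the targets in that buffer too. He should then compare individual lifetimes and amplitudes between plugs and cuvette, for both free hairpin and annealed duplex. Equilibrated plugs should also give constant readings at several points along the tubing.

The mechanism is unsettled, and the recommended concentration derives from one hairpin and formulation, so agreement between formats is the deciding test. If a gap remains, he should step the salt up in both. If that fails, he should try a surfactant that passivates better and repeat the comparison.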